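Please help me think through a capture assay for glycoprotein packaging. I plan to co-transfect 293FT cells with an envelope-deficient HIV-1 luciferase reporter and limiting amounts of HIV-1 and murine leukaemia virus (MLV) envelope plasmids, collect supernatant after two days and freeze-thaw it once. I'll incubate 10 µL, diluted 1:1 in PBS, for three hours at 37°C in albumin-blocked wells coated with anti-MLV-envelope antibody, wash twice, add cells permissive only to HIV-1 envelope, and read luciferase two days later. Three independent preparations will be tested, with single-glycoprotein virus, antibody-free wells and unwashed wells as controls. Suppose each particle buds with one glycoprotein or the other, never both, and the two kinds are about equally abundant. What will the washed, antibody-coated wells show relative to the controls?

Let's follow what must happen to produce light. A particle needs MLV envelope to be captured and HIV-1 envelope to enter the cells. Under our assumption, no single particle does both.

Could two particles stick together and share the jobs? At roughly a billion particles per mL, each meets another every few minutes, so encounters are plentiful over two days. Converting a tenth into clumps would need roughly one encounter in ten thousand to stick permanently. However, these are negatively charged, glycan-covered particles in protein-rich medium, the envelopes are not each other's receptors, and we aren't pelleting them. Such preparations generally remain mostly single particles, even after one thaw. Clumps could add a small signal, but are unlikely to mimic extensive co-packaging.

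Could we run out of time? With diffusion at roughly 4 µm² per second, particles travel about 0.3 mm in three hours, against a liquid depth near 0.6 mm in a 96-well plate. Capture should be appreciable, and thermal decay affects the unwashed controls too. If each wash leaves roughly 5% of the liquid, two leave 0.25%, so nonspecific adsorption probably sets our floor.

We therefore expect washed, coated wells to read near background, similar to washed antibody-free wells and washed HIV-envelope-only virus, and far below unwashed mixed virus. MLV-only virus should be dark either way. The MLV particles are captured but cannot infect, while the infectious ones wash away. If we did see substantial signal, mixing separately produced single-envelope stocks before freezing would help test for clumping.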